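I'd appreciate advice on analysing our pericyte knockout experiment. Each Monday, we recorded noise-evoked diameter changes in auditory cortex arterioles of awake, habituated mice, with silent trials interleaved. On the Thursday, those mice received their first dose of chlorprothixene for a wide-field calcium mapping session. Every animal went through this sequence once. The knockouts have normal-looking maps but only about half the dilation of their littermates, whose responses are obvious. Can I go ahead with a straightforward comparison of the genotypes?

You can, because the order of your sessions protects the diameter data. Chlorprothixene is a concern when it is present during vascular recording, where it can all but remove dilation despite convincing wide-field calcium signals. In that situation, I would advise awake imaging or, failing that, about 1% isoflurane with no chlorprothixene. Your vessels were measured awake, three days before the first dose, so the sedative cannot have shrunk their responses.

Select arterioles of comparable size and depth in the responsive region. Average each vessel's trials and compute 100 × (peak diameter − baseline diameter) / baseline diameter, using the same search window throughout. Confirm that littermate responses stand well above the silent trials, then compare genotypes using one mean per mouse. Include resting diameter, onset and time to peak in your report.

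Describe Thursday's maps as sedated measurements, since they do not establish that Monday's neuronal activity was equal. Accounts of these drugs' vascular effects are sparse and inconsistent, so test controls against silence before ever combining the sessions.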